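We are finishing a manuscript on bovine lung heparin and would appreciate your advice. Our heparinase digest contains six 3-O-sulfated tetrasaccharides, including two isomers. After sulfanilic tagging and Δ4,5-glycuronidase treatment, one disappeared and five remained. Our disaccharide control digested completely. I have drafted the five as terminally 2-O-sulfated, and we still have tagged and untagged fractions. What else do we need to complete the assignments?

Change those five to unassigned for now. Glycuronidase often leaves 3-O-sulfated tetrasaccharides intact despite a free terminal 2-OH, and your control shows only that the enzyme was active. It may miss well over half of those with a free position. That estimate rests on limited evidence with Flavobacterium enzymes, and the tag's influence is unknown, so test your own peaks as follows.

First, save the untagged fractions. Take 100 µL of tagged material that has not seen glycuronidase and dilute it threefold in 5 mM sodium phosphate, pH 7.0. Incubate it with 20 milliunits of Δ4,5 2-O-sulfatase alone at room temperature for 24 hours. This is the decisive experiment, because it removes the very group you want to claim. Carry along an enzyme-free aliquot and preferably an authentic 2-O-sulfated tetrasaccharide.

Next, compare the runs by LC-MS, monitoring 265 nm. Each claim needs a depleted parent and a growing product 79.96 Da lighter. For doubly charged ions, that is 39.98 in m/z after correcting for ion-pairing adducts. The product must elute separately, or you may be seeing in-source loss. A peak that stays unchanged is probably unsulfated there.

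Then inspect the peaks you already had, since products may accumulate in them. Pair your isomers with their products by matching area lost to area gained across fractions containing different proportions of the two. Incomplete conversion could mean another isomer is hidden underneath.

Afterward, acquire diode-array spectra of the untagged compounds and of sulfated and unsulfated references under identical conditions. Expect terminal 2-O-sulfation to move the band near 232 nm roughly 2 nm shorter.

Finally, publish concordant results as assignments and the others as tentative. Your vanished peak already has support for a free 2-OH. Sulfatase products need not become cleavable by glycuronidase. These tests address only the terminal 2-position, so back any important new structure with standards or NMR.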